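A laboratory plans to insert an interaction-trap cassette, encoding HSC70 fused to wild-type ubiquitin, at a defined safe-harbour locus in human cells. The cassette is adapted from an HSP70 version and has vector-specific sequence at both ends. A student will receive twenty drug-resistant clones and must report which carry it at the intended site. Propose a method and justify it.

Model answer: Confusion with the endogenous HSC70 gene is the natural concern, but the vector-specific ends provide unique priming sites.

The design also transfers a biologically active tag between relatives, and such a tag can shorten one protein's life while sparing another's. Wild-type ubiquitin does erase nearly all partner signal for HSC70, though not for HSP70, probably through lysine 48 chains and degradation. This is why partner mapping calls for K48R.

To mislead, however, that effect needs a measurement that depends on the protein. The student is asked where a piece of DNA lies, and the answer is the same however fast its product is destroyed.

Ordinary junction PCR is therefore appropriate. Extract genomic DNA, and at each end pair a cassette primer with a genomic primer beyond the homology arm. Include parental cells as a negative control, sequence the products, and report the clones with both junctions correct.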